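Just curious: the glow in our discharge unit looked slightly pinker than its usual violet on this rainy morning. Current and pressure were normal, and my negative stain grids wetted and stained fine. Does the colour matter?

No, a slight colour shift doesn't matter when current and pressure are normal and the grids stain well. The violet comes mainly from excited nitrogen, and on a damp day extra water vapour probably adds some red hydrogen emission, making it look pinker. Carry on with your usual settings.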